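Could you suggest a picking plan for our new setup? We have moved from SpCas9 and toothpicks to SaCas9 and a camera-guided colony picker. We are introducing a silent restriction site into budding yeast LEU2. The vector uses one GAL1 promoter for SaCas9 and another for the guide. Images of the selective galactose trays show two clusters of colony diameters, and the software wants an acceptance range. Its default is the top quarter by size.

Set the range around the smaller cluster, excluding crowded colonies, and save each diameter. Changing the nuclease leaves the duplicated GAL1 promoters free to recombine, which tends to generate big colonies with little editing. The default would favor exactly those. Cells with working machinery grow more slowly, even when the change is silent. Collect twelve small colonies, plus several large ones to check the pattern in your vector. Amplify with primers beyond the donor arms, digest to detect the new site, and confirm clean positives by sequencing.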